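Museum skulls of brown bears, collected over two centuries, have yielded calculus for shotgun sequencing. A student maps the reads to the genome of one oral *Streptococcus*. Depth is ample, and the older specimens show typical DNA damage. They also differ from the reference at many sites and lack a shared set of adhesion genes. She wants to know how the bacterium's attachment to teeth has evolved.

Reads from an unrepresented species map to whichever relative is available, so neither depth nor damage proves identity.

**1. What besides evolution could explain her observations?**

The older bears may carry another species. Ancient human calculus often contains *Candidatus* Tannerella abscondita, whose reads align to its sister *T. forsythia*. Lacking prtH and forsylisin, it looks like a forerunner that had yet to become virulent. How widespread this problem is in other genera is unknown, so she must check her own.

**2. How should she establish what is present?**

She assembles and bins each specimen de novo. Bins must reach 50% completeness with contamination under 10%, and ideally 90% and 5%. She adds isolates and old and recent metagenomic genomes spanning *Streptococcus*, then clusters everything at 95% average nucleotide identity. This matters most, as it decides which samples can be compared.

Trees from species-derived and universal markers should recover each cluster as a clade. She doubts low-quality singletons and considers joining clusters at 93–95% that the trees fail to separate. She also displays completeness and contamination at the tips, in case quality explains the groups.

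**3. When can she interpret the SNPs and adhesion genes?**

She can do so once each cluster has its own reference. She maps to all of them at once, flags mixtures and makes an alignment for each species. Specimens that did not assemble remain provisional, and excess SNPs or shared gaps prompt a fresh identity check.

After uniform annotation, she builds a pangenome and tracks genes over time within species. A trend seen only in pooled data reflects species sampling. She tests absences by mapping, because repetitive genes assemble poorly, although genes near 35% GC may be missed either way in old DNA. Lastly, she searches relatives from other hosts, where finding the genes would point toward loss rather than recent acquisition.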